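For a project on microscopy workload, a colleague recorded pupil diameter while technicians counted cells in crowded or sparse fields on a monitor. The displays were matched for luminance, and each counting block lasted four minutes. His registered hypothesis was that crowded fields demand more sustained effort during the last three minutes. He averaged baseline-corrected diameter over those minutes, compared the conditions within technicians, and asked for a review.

Traces like these combine a brief reaction to the display appearing with a slower level that follows ongoing effort. The brief reaction can differ between luminance-matched image types within about half a second, so cutting it is a mistake when the question is how the pupil responds to those images overall. Here the registered hypothesis concerns only effort maintained after the first minute. An onset transient has long since passed and is no part of that claim. His late average and paired comparison are appropriate, and he can report them as planned.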